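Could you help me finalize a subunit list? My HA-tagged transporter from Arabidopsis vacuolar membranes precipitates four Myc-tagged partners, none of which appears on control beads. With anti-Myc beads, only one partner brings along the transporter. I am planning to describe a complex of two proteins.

Keep all four in contention, because real subunits may precipitate one way only. Let blue native PAGE guide you. Run gently extracted membranes beside untagged plant material, which will expose any large band due to anti-HA itself, and probe both tags. Given your specific pull-downs, list every partner that repeatedly runs with the transporter. Should one be absent, try progressively less detergent before moving its tag, dropping it or labeling it associated, since extraction can peel off individual subunits. Reports on this approach vary, so confirm the pattern with fresh plants.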